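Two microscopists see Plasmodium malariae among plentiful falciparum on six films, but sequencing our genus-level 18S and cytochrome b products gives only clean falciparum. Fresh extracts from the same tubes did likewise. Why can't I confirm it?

Your microscopists are probably right, and falciparum is swamping the PCR. Genus primers amplify both species, but Sanger sequencing rarely shows a template below about 10 to 20% of the product. P. malariae usually circulates at low density, and neither a second shared locus nor a fresh extract changes that ratio.

1. Run a P. malariae-specific PCR on your existing extracts, in its own tube to avoid competition. The Snounou nested 18S assay or a validated singleplex qPCR would do. Use 2 to 5 µl of DNA in duplicate, with malariae-positive, falciparum-only and water controls, then sequence the specific product.
2. If the nested assay is negative, use the specific primers directly on DNA, since falciparum can also dominate the shared first round. A specific mitochondrial target adds sensitivity and gets around 18S primer mismatches. Test for both P. ovale species too, as they can be mistaken for malariae.
3. If those are negative, have the thin films read blind by a reference laboratory, and check that films and tubes came from the same draw. Older falciparum trophozoites can mimic malariae, especially when blood has stood in EDTA before spreading. DNA scraped from a spare film can test for a sample mismatch.

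Deep sequencing of your genus amplicons is a useful fallback, detecting minorities down to roughly 1%. Meanwhile, report the films as mixed infections by microscopy, with molecular confirmation pending.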